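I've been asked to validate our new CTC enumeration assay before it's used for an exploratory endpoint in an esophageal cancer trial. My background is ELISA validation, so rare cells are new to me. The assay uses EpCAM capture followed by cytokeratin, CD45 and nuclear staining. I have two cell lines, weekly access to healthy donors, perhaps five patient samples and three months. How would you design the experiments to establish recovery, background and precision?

I'd validate on spiked donor blood, agreeing scoring rules and acceptance criteria first.

1. For recovery, spike 7.5 mL with about 5, 25 and 100 cells, in triplicate across three donors. Use both lines, ideally EpCAM-high and EpCAM-low. Count small spikes microscopically, because dilution is unreliable. Around 70% is a reasonable EpCAM-high target.
2. For background, run 20 unspiked donors, blinded, and set positivity above their 95th percentile.
3. For precision, run duplicate 25- and 100-cell spikes over five days with two operators. Unlike ELISA, counting noise matters: Poisson sampling alone gives a 20% CV at 25 cells.
4. For stability, compare 0, 24 and 72 hours in your trial tubes.

Save the patient samples for confirming staining and reader agreement, since cell lines overestimate clinical recovery. Some patient CTCs carry CD45 and get excluded, a loss ordinary spikes won't reveal, so tally cells positive for both cytokeratin and CD45 separately in patients and donors.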